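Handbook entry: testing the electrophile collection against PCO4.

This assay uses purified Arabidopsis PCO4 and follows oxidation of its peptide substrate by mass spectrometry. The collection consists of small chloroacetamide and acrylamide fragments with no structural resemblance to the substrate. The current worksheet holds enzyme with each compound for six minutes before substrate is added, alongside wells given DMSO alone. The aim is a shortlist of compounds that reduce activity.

Follow the worksheet. Preincubation can mislead when PCO4 waits with unreactive substrate mimics, which may speed it up enough to hide inhibition. Those are screened by adding them together with substrate. These fragments are covalent candidates unrelated to the substrate, so that concern does not apply.

1. Prepare enzyme with Fe(II) and ascorbate at pH 8, add the fragment, and hold for six minutes at 25 °C. Covalent bonds take time to form, and skipping the wait could miss real inhibitors.
2. Hold the DMSO controls equally long, because solvent and waiting can both reduce activity.
3. Start each reaction with substrate, keeping the timing uniform, since apparent covalent potency depends on exposure time.
4. Quench timed samples in formic acid and fit the linear portion, so that substrate depletion does not distort the rate.
5. Divide each rate by the DMSO rate, and shortlist fragments falling below one by more than control scatter.
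6. Confirm by dose-response with the same preincubation, and report its duration so that potencies can be compared.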